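Two-colour super-resolution imaging is meant to tell whether a protein lives in caveolae, tiny pits in the cell membrane. I read that these often adjoin clathrin-coated pits, whose proteins then look caveolar. The advice is to label clathrin too, and see whether the association persists away from it.

My other reading concerned selenium inside phytoplankton. Selenite stays on the cells through saline washes and inflates the internal figure, while phosphate washes lower it, probably by competition. Both measurements confuse being next to something with being in it.

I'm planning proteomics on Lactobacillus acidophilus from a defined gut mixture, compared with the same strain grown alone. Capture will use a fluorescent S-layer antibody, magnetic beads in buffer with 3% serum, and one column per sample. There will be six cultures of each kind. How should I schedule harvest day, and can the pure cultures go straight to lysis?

The spectrometer won't know which cell a peptide came from, so I too am assigning contents by proximity. Species adhering to my target are my clathrin pits and surface selenite. Their conserved peptides could look like target proteins induced by community life. An extra stain won't help in a lysate, so I need removal, as with the algae.

These neighbours come through even with a specific antibody, probably held by surface proteins. Trypsin can release them without sacrificing fluorescence or capture. After bead binding, I'll schedule a thorough wash to remove the inhibitory serum, then 15 minutes at 37 °C in 0.25% trypsin-EDTA, then the column and protein-free washes. I'll reserve an earlier day to check purity and recovery with and without digestion. Because trypsin probably trims surface proteins, the pure cultures need slots for identical treatment.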